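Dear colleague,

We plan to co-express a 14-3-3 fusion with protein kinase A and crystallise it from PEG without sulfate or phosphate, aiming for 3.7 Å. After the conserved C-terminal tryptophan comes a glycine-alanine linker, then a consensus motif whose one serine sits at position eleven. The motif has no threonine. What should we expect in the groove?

**Reply.** Sulfate posing as phosphate is the usual concern, but your solution contains none.

You are pairing a vigorous catalyst with a blurry readout, which can let a side product masquerade as the intended one. In some such fusions, the kinase apparently phosphorylates a linker serine ahead of the arginines, and that segment binds backwards in place of the motif.

This needs a second phosphate acceptor in the tail, and you have none. The kinase cannot phosphorylate glycine or alanine, so a bound tail phosphate must belong to position eleven, which is far enough out to bind normally. Expect the conventional complex, use a known structure as your guide, and refine as usual.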